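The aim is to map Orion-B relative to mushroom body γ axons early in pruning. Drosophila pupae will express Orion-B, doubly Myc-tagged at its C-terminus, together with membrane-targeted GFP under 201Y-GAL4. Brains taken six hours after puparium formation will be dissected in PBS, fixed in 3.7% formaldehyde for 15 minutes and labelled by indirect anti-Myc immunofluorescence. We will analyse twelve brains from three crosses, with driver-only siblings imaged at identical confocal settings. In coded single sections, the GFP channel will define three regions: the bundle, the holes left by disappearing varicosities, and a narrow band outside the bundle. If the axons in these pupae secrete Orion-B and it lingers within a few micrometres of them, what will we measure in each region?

I begin with what the stain detects, which is fixed Myc epitope, whether inside an axon or outside it. GFP marks the membranes of the expressing neurons. If Orion-B were never released, Myc should follow GFP, being present in the bundle and falling away with it at holes and edges.

Could the tag or staining create an outside signal anyway? Nonspecific antibody binding and autofluorescence should appear equally in the driver-only siblings. Two short Myc epitopes provide no export signal, so I see no plausible way for them to carry a protein out of an axon. Leakage from degenerating axons is conceivable, but six hours precedes most fragmentation. A version lacking the signal peptide would test the route of release, although this prediction does not depend on it.

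Optical blur could also put bundle signal into neighbouring regions. It extends roughly a few tenths of a micrometre laterally and about a micrometre axially, so it matters at edges and in the smallest holes. It would affect GFP similarly, however, and could not readily explain Myc extending micrometres beyond GFP.

I also consider whether dissection could wash the secreted protein away. That would matter for a freely soluble pool, but protein lingering near its source is probably bound to surfaces or matrix, and it lies within an intact brain. Formaldehyde should retain a useful fraction.

I therefore expect Myc above sibling background in all three regions. The bundle should stain strongly, combining intracellular and surface-associated protein. The holes should contain Myc despite little GFP, possibly as bright patches, and the outer band should show weaker signal that fades over a few micrometres. Myc relative to GFP should be higher in the holes and band than in the bundle. Those two regions provide the evidence for release, although some of their signal may be on or inside infiltrating glia.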